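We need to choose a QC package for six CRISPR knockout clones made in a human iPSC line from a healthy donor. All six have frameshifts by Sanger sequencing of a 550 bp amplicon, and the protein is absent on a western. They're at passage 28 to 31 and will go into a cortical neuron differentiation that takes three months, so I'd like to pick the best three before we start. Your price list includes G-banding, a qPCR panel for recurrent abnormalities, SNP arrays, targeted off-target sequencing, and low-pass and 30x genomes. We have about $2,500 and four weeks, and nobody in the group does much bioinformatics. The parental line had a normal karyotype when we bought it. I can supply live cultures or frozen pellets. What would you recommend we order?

I'd order SNP arrays on all six clones plus the parental line, then G-banding on the best three. Arrays detect the common culture-acquired gains, including 20q11.21, which can impair neural differentiation and is usually too small for banding. They also reveal copy-neutral loss of heterozygosity extending from the cut site. Banding adds balanced rearrangements and some lower-level mosaicism, and neither report needs bioinformatics.

Send pellets now and keep cultures going for banding. Confirm the quote and turnaround first, as sequential testing could be tight. If either is a problem, screen all six with the qPCR panel, then array and band the best three in parallel.

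Meanwhile, check any clone showing just one allele by Sanger. A 550 bp amplicon can miss a large deletion or insertion on the other, so run a 5 to 10 kb PCR and copy-number qPCR at the site.

I'd skip the genomes, since low-pass adds little to arrays and 30x would stretch your budget and analysis capacity. Spend anything left on sequencing the top five predicted off-target sites in the finalists.

Choose clones with two defined frameshift alleles and no new abnormalities. Bank them at the tested passage, check for mycoplasma, and start differentiating within about five passages, alongside the tested parent.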